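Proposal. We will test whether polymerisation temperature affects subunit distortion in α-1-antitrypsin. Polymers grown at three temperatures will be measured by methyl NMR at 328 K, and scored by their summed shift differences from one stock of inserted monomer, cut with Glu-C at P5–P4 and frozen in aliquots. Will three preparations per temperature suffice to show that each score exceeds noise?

Review. Before counting replicates, consider that every score shares a zero point made differently from the samples. Any structural peculiarity of that standard recurs in every measurement, so replication only makes the bias look more certain.

Your standard has an inserted strand four residues shorter than the polymer's. This displaces methyl peaks near the base of sheet A by as much as 0.3 ppm, so even undistorted subunits would score as reproducibly strained.

Spend material first on a reference cleaved at P1–P1′. Incubate bovine chymotrypsin with antitrypsin at about 1:1.5 by moles overnight at 37 °C, quench, and recover free cleaved protein by anion exchange. Budget for heavy losses as covalent complex. Then score pilot polymers against this reference, and choose the replicate number from their scatter and whatever difference remains.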